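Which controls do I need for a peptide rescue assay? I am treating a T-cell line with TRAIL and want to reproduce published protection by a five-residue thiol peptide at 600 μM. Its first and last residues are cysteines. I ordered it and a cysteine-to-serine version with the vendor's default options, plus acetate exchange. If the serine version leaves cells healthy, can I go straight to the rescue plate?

No, because a serine analog can be harmless while the cysteine peptide kills cells. Your larger problem is that default synthesis leaves the ends free. With terminal cysteines, that can turn a protective peptide into a damaging one, and acetate exchange will not fix it. Assume that 600 μM will hurt your cells until you show otherwise.

Look for H- and -OH on your certificate, then search the paper's methods for acetylation and amidation, which are often dropped from a peptide's name. If your ends are free, buy both peptides again with both caps.

The essential control is the cysteine peptide without TRAIL. Run 10 to 600 μM with the same medium, density and exposure time, and accept doses where 100 × (treated − blank)/(untreated − blank) is about 90 or above. Include your old batch, since this toxicity is poorly documented. If it appears, catalase tests the unproven idea that peroxide causes it.

For rescue, add freshly reduced, capped peptide together with TRAIL, equalize reductant across wells, and read ATP alongside a dead-cell stain.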